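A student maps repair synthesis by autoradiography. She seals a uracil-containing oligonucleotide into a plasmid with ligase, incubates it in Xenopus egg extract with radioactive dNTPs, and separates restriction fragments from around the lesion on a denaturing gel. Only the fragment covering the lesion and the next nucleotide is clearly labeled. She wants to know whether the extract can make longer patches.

**1. Most people would first expose the film longer. Why is that insufficient?**

Ligated plasmid is relaxed, so this extract makes very few patches beyond 2 nt on it, whichever detector is used.

**2. What should she change?**

She should supercoil half with gyrase and ATP (about three hours, 37°C), mock-treat half, repurify both, verify topology on a chloroquine gel, and assay them together.

**3. What should she expect?**

Longer patches may predominate on supercoiled DNA, spreading label into neighboring fragments. Evidence is limited, so she should rely on her comparison and report both topologies.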